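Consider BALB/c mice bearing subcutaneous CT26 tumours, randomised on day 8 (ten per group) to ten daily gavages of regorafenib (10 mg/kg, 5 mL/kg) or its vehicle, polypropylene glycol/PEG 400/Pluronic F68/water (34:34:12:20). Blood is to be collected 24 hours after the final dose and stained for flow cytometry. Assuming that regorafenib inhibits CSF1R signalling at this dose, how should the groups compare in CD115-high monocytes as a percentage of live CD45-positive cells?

The vehicle stands out because it is 80% glycols and surfactant, and one might wonder whether ten days of it could shift myeloid cells on its own. For a 20 g mouse, the dose is about 0.1 mL a day. These polymers are only partly absorbed from the gut, and the likeliest effects are softer stools and some stress from gavage. More importantly, both groups receive the same mixture, at the same volume and on the same schedule, so any shift in baseline is shared. To change the answer, the vehicle would have to all but empty the CD115-high gate or specifically counteract the drug, and there is no good reason to expect either. The comparison therefore isolates the effect of adding regorafenib.

The regorafenib group should have a lower percentage of CD115-high monocytes among live CD45-positive cells. CD115 is CSF1R itself, and signalling through it supports monocyte maturation and survival. The more mature Ly6C-low monocytes are especially dependent on it and should fall most, while Ly6C-high monocytes are likely to be less affected.

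The timing suits this readout. Mouse monocytes circulate for roughly one to a few days, depending on the subset, so ten days of treatment covers several rounds of turnover. Drug levels will have declined by 24 hours after the last gavage, but replacing the mature population takes days, so the deficit should still be visible at the bleed.

Expect a partial reduction, whose size will depend on how completely the receptor is inhibited between doses. With each mouse contributing one value, the ten treated animals should cluster below the ten vehicle controls, possibly with some overlap.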